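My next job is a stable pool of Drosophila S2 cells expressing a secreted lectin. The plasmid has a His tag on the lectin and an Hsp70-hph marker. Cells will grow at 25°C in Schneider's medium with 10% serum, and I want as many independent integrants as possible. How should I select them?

The marker has a heat-responsive promoter, but the culture stays cool. Anything living on leaky expression may have little margin, and integrants that leak least probably die first. Hygromycin might therefore leave me only unusually active or high-copy integrants, a narrow pool that looks like poor transfection.

In whole flies, Hsp70 leak can cover G418, puromycin and blasticidin but fail for hph, and the insertion site matters as well. There, hph resistance is obtained with 30 minutes at 37°C on days 1, 3, 5 and 7. Cells may differ, so I need a pilot.

I'll split transfected and untransfected cells across hygromycin doses, including none, with and without those pulses, and count resistant colonies in soft agar. Drug-free dishes will show any heat damage. I'll take the combination of dose and heating that clears untransfected cells and preserves the most colonies.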